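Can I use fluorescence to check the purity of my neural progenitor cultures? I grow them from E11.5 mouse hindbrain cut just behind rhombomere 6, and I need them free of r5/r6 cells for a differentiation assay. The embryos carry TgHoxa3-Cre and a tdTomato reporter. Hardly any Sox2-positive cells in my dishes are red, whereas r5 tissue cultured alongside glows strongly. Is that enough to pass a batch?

No. TgHoxa3-Cre marks r5 and rostral r6 but leaves caudal r6 dark, and that is precisely the tissue next to your cut. Bright r5 cultures say nothing about it.

Switch to MafB-Cre, which includes all of r6. First cross it, TgHoxa3-Cre and Egr2-Cre separately to your reporter and compare E11.5 embryos, since the edges may vary between colonies. Egr2-Cre shows where r5 ends, and MafB-Cre should continue past TgHoxa3-Cre to the end of r6. Then divide red Sox2-positive cells by all Sox2-positive cells in MafB-Cre cultures, and pass batches on that fraction.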